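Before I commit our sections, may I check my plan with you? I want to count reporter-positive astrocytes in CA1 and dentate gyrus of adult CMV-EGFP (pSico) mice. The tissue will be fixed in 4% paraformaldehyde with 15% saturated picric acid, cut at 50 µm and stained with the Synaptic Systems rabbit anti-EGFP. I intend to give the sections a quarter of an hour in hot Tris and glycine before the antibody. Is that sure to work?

Yes, you can expect it to work, because your reporter, fixative, antibody and regions are those for which the benefit is established. Left unheated, these sections show plenty of vivid neurons but only feeble astrocytic signal, even with extended permeabilization. Heated, they show much stronger and consistent astrocyte staining in both of your regions. That doesn't promise that every astrocyte will be positive, which is what your count will determine.

Run it as follows.

1. Take matching hippocampal levels from reporter mice and transgene-negative mice, fixed and cut the same way. Put both through every step below.
2. Block the sections free-floating at 4°C for 12 hours in 0.1 M phosphate buffer containing 0.4% Triton X-100 and 10% heat-inactivated horse serum.
3. Transfer them to 0.1 M Tris, pH 8.0, with 50 mM glycine, and keep them at 80°C for 15 minutes. This step makes the largest difference, so measure the temperature of the solution itself.
4. Let them cool, then incubate for 12 hours at 4°C with rabbit anti-EGFP and an anti-GFAP raised in another species, each diluted 1:1,000 in the blocking buffer.
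5. Wash, and incubate with fluorescent secondaries at 1:1,000 overnight at 4°C.
6. Wash once more, mount, and image both genotypes with identical settings.
7. Identify astrocytes by GFAP, and count one as positive only when its EGFP signal is above the transgene-negative level. That control captures any background caused by heat and any spillover from the GFAP channel.

If you also want native fluorescence or a heat-sensitive marker, reserve some neighboring sections unheated. When you write this up, describe the result as improved detection. Heat might expose epitopes or might improve antibody entry, and neither explanation is proven. Strong staining also won't show that astrocytes match neurons in expression.

Go ahead with your plan, and take all the astrocyte counts from the heated series.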